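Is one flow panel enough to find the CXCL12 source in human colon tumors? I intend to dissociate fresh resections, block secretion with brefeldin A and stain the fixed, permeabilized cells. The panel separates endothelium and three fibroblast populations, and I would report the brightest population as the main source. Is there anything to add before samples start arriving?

Add a tube of intact cells. Your protocol detects CXCL12 on the outside of a cell along with whatever is inside. Brefeldin A won't strip the outer pool, and an isotype control can't tell the two apart.

This matters in digested B16-F10 mouse melanoma, where CD34-low αSMA-low fibroblasts give a strong "intracellular" CXCL12 stain that is mostly surface protein. Whether human colon tumors behave that way is unsettled, so a paired stain is the place to start.

Divide every digest in two. Stain one half cold without permeabilizing, and process the other as planned. Use the same CXCL12 antibody, give each half its own background control, and compare them population by population.

If the intact cells are near background in every population, your original readout is appropriate. If a population's signal is largely external, describe it as carrying surface-associated CXCL12. It could still be making the protein, so sort it for qPCR beside a known producer, and name it as a source only if the transcript backs you up.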